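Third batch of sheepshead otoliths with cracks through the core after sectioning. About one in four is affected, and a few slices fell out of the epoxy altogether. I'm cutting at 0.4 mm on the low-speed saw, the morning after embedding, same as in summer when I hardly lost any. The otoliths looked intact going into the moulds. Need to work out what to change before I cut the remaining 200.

My best bet is undercured epoxy. If the lab is cooler than in summer, overnight may leave it too soft to support the otolith, explaining both the cracks and the dropouts. Press a thumbnail into a morning-after block and a summer one. If only the new one dents, that's your answer.

In order of likelihood:

- The cure is too cold or short. Allow 48 to 72 hours at 22 to 25°C, or let blocks gel and hold them overnight at about 40°C. Cool before cutting.
- The resin is old or badly mixed. If warming doesn't harden it, open a fresh kit and weigh it at the maker's ratio by mass.
- The otoliths are damp or greasy. Clean sockets in hard resin suggest this. Rinse in ethanol and dry for a day or two before embedding.
- The blade is glazed or warped. If summer blocks now crack too, dress it, check the flanges and lighten the load.

Before committing the 200, cut a dozen spares or low-priority otoliths after a warm cure. If any crack, try 0.5 to 0.6 mm, then mount and polish down. Keep the cracked sections, since many are readable once glued to a slide.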